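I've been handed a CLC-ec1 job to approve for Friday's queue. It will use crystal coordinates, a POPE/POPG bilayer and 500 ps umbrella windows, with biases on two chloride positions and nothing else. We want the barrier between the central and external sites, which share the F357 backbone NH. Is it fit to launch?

I'm steering the ions and trusting their surroundings to keep up. Anything that affects binding but rearranges only occasionally won't keep up, and I'll be averaging over whatever states it gets caught in.

What could lag here? That NH belongs to a phenylalanine. Its ring points away from the ions, yet its χ1 controls their energetics through the backbone. Depending on the force field, I'd expect barriers of a few kcal/mol near −160°, and roughly twelve near −70°. A chance mixture could give me a meaningless barrier and wipe out the stable two-ion state.

So I'll rewrite the job as two maps, one restrained at each angle in every window, with separate WHAM analyses. I'll plot the other lining torsions too. Then I'll hold the ions at each occupancy, including empty, and profile χ1 every 10° from both rotamers, extending the runs until the two starts agree.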